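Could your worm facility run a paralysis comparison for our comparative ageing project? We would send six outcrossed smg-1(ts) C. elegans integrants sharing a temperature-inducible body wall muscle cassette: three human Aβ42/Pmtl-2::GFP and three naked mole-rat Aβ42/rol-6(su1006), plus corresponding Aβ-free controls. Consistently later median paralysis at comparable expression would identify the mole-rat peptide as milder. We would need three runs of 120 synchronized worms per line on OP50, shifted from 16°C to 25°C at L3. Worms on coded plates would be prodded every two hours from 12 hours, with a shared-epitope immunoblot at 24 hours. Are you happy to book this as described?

If all three mole-rat lines paralysed later, we would want the peptide to be the only plausible reason. Independent, outcrossed integrants make insertion effects and background mutations unlikely explanations. The shared cassette and shared-epitope blot address lower expression, and synchronization with three runs covers staging and an odd batch. But every mole-rat line also carries rol-6, and every human line carries GFP, so a marker effect would repeat just as consistently as a peptide effect.

That matters for this particular endpoint. The su1006 allele twists the cuticle and the underlying body wall muscles, changing how a worm moves when prodded. A weakening roller might still turn about its axis and be scored as moving, when an equally affected non-roller fails to advance and is scored as paralysed. Coding the plates would not protect us from expectation either, because the scorer can see which worms roll.

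If the mole-rat lines instead paralysed at the same time or earlier, rolling could again be responsible. Worms that already move inefficiently might reach the endpoint with less muscle damage, hiding a peptide that really is milder. I cannot say how large that risk is or which way it would run, so neither outcome would be secure.

Your Aβ-free controls would show whether either marker causes paralysis by itself at 25°C. Most likely both sets will keep moving throughout, which leaves no paralysis time to subtract and tells us little about how rolling alters the endpoint once Aβ is weakening the muscle. More worms or more frequent scoring would only measure the confounded difference more precisely.

I would therefore hold the booking until the markers match. Please make three independent, outcrossed mole-rat integrants with Pmtl-2::GFP in the same smg-1(ts) background, keeping your human lines and their GFP control. That costs some strain construction, but it removes the movement difference and makes the coding effective. Once those lines are ready, we would be happy to run the schedule and immunoblot you describe.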